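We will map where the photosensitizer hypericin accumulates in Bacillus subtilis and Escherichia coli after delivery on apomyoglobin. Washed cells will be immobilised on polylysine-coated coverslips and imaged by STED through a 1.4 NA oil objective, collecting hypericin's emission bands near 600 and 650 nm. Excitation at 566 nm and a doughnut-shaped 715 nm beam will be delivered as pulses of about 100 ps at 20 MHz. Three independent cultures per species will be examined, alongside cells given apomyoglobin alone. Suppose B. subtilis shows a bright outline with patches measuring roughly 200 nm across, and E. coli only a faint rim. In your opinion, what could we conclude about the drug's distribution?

Your resolution depends on 715 nm light switching hypericin off, and excited hypericin could absorb that light instead. To defeat STED, this would have to cause overwhelming bleaching or leave fluorescence largely undepleted. However, 715 nm lies on the red emission tail, well beyond ground-state absorption, and 100 ps pulses are much shorter than the nanosecond fluorescence lifetime. Useful depletion is therefore likely, even with some competing absorption. Your confocal resolution of roughly 230 nm would also reveal an outline on its own. A paired confocal image will show the actual gain.

Brightness could mislead because aggregated hypericin is nearly dark. Reversing the species comparison would require a large quenched pool specifically in E. coli, which is less likely than exclusion by its outer membrane, particularly with a carrier that limits aggregation.

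Provided both signals exceed the apomyoglobin controls at matched settings, I would conclude that fluorescent hypericin accumulates unevenly in the B. subtilis envelope and associates only weakly with the E. coli periphery. Report 200 nm as the apparent patch width, since it includes optical blur. You cannot assign the signal to wall versus membrane, or tell whether the drug remains on apomyoglobin.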